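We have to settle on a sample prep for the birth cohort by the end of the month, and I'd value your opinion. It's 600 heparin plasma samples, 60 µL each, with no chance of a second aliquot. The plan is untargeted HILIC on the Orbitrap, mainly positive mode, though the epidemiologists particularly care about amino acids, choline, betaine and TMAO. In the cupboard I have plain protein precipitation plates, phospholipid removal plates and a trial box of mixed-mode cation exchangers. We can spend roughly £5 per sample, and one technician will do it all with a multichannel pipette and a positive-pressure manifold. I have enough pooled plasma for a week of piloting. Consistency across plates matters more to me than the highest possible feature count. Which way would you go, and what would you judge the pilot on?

I'd use plain protein precipitation, which has the fewest steps to vary and fits your budget. Add 20 µL plasma to 80 µL cold 3:1 acetonitrile/methanol containing labelled choline, betaine, TMAO and amino acids, then mix and filter. That leaves enough for a repeat. Skip cation exchange, which narrows coverage and can trap choline.

Pilot against phospholipid removal, with three plates each on separate days, judging:

- Between-plate CVs should be below 15% for priority analytes and 30% for most features.
- Recovery, comparing spikes before and after extraction, should be steady and ideally above 80%.
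- Response and retention should hold over 150 injections.

Switch only if phospholipids cause drift or suppress your targets. For the cohort, randomize samples, include eight pooled QCs per plate, and thaw on ice because choline rises in warm heparin plasma.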